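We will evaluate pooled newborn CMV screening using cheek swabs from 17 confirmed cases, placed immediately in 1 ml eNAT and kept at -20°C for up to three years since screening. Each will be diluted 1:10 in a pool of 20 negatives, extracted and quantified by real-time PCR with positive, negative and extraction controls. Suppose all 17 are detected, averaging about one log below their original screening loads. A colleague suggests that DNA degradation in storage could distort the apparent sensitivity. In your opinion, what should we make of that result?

Let's start with what dilution alone predicts. A 1:10 dilution lowers the concentration by one log, or about 3.3 PCR cycles. Provided the original and pooled loads are expressed on the same basis, that is the drop we see, leaving essentially nothing for another process to explain.

Now we can add our colleague's concern. Three years is a long time, and DNA broken within the target would no longer amplify. But eNAT is a guanidine-based medium that inactivates nucleases, the swabs went into it immediately and were frozen, and short PCR targets tolerate considerable fragmentation. If storage had destroyed 90% of the target, we would be down two logs. A modest loss could hide within assay variation, but it would make detection harder, so it could not have produced our 17 positives. We can plot each sample's drop against storage time, and we should expect a roughly flat line.

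The other question is how far these pools represent routine screening. Congenitally infected infants usually have very high saliva loads, with several logs to spare, but an occasional case within tenfold of the detection limit could be lost on pooling. If routine pools combine about 20 samples in equal volumes, the dilution will be nearer 1:20, costing another 0.3 log. That matters only for samples already close to the limit, which we can judge from our weakest positives.

We should take the result at face value: pooling detected all 17 cases with the loss expected from dilution, and there is no sign that storage distorted it. We can report 100% observed sensitivity at 1:10 among these previously detected cases, with a lower 95% confidence limit of about 80%, and move on to prospective evaluation at the intended pool size.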